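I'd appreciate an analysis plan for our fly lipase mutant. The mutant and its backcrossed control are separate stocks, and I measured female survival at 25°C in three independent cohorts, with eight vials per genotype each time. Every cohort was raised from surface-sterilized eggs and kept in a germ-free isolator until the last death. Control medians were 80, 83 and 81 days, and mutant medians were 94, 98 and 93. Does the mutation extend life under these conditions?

A quick log-rank test on all the flies pooled would overstate your certainty, because flies in a vial share food and handling. Your independent replication is the three cohorts.

With separate stocks, I would also normally ask whether the control was dying early from Nora virus. That problem arises when contaminated feces carry infection from one generation or vial to the next. Your cohorts began as surface-sterilized eggs and lived in an isolator, which closes that route. Egg treatment leaves internal agents untouched, but controls living about 80 days give no hint of a sick baseline. You can proceed with the ordinary analysis.

1. Plot survival by cohort, and inspect the vial records for accidents such as dried food.
2. Run an ANOVA on the six medians, with genotype as the factor and cohort as a block. Adjust for multiple comparisons if you add further groups.
3. Report the gain, about 14 days or 17%, with its confidence interval, specifying germ-free females.
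4. Confirm the gene's role with a rescue construct or second allele under the same conditions.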